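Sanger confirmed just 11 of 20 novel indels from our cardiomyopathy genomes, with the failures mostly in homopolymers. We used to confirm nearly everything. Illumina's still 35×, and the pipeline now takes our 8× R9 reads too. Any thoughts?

My best bet is the R9 reads. They systematically miscount homopolymers, and at 8× a few reads sharing an error can look like a heterozygous indel. Adding them to 35× Illumina can therefore make indel calls much worse, even with a model trained on that mix. Selecting novel variants then enriches for those artefacts.

Not every pipeline suffers this way, so check yours. Rerun the same samples with Illumina alone, using your previous pipeline, and look up all 20 sites. If the nine failures disappear and the eleven confirmed calls remain, you have your fix. For a quicker look, open both alignments in IGV and see whether the failures have mainly Nanopore support. I would then call small variants from Illumina and keep R9 for structural variants and phasing.

If the false calls persist with weak Illumina support, check whether the filters changed or the libraries switched from PCR-free to amplified, which adds slippage. If Illumina shows convincing heterozygotes on both strands, question the Sanger result, since long homopolymers stutter and a variant under a primer can cause allele dropout. Repeat those with new primers and a proofreading polymerase, reading both directions, or use fragment analysis.

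Once you have the cause, recall every genome processed since the change, because real indels may also have been missed. Keep confirming anything reportable, and revisit unconfirmed frameshifts in TTN, MYBPC3 and other genes where truncation would drive a diagnosis or family testing.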